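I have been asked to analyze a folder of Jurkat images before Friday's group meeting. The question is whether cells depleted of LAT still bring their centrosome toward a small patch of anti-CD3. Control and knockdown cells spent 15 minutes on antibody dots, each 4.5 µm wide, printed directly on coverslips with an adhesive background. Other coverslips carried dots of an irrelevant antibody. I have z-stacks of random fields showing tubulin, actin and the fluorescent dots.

Most people would start by measuring the distance from the centrosome to the stimulus and calling the close ones polarized. Before I do that, I should ask whether the stimulus could have traveled to the centrosome.

With 4.5 µm anti-CD3 beads, it could. Jurkat cells can swallow those efficiently, and a bead in the cytoplasm may end up next to the centrosome with no synapse at the surface. My circles resemble those beads in a projection, but they are printed on the coverslip. There is no particle to swallow, and the stimulus is already flat. I can use the distances as intended.

My plan is as follows.

1. I will mask the sample names and include every cell sitting on one dot, collecting 70 or more for each condition.
2. I will mark the centrosome at the focus of the tubulin array, using the whole stack because a projection discards height.
3. I will record its height above the glass and its sideways offset from the middle of the dot.
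4. I will choose numerical limits from cells on the irrelevant antibody and apply those limits to both lines.
5. I will accept a cell as polarized when the xz and yz views both place the centrosome over the middle of the dot and down at the surface.
6. I will also calculate centrosome height divided by cell height. Losing LAT may reduce spreading, and I do not want to mistake a taller cell for a less polarized one.

For Friday, I will plot the polarized fraction and the relative heights for each independent experiment. If the knockdown keeps its centrosome farther from the dot by both measures, I will report a polarization defect. These images are sufficient for the job.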